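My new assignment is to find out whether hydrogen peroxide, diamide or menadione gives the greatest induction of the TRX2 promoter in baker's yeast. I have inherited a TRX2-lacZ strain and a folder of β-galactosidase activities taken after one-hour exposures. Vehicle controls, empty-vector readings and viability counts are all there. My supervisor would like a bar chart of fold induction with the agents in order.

What would a short bar mean? It could mean little transcription, or plenty of transcription with an oxidant spoiling the enzyme. Each agent could hide a different amount, and none of the inherited controls asks whether LacZ still works after exposure.

So I need RNA for the ranking. I will grow three independent cultures, take RNA and extract from each treated and control flask, and measure TRX2 and lacZ transcripts against a reference I have checked for stability. I will include reactions without reverse transcriptase. Provided amplification is nearly perfect, fold is 2^(ΔCt control − ΔCt treated), where ΔCt is target Ct minus reference Ct.

I have little evidence about damage at these doses in yeast. I will therefore incubate untreated, LacZ-containing extract with each agent or vehicle for an hour without reductant, alongside oxidant-only blanks. I will also treat a constitutive lacZ strain and watch for activity dropping relative to its mRNA. I will trust activities only where neither test shows loss beyond scatter. My chart will show both readouts, ordered by mRNA.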